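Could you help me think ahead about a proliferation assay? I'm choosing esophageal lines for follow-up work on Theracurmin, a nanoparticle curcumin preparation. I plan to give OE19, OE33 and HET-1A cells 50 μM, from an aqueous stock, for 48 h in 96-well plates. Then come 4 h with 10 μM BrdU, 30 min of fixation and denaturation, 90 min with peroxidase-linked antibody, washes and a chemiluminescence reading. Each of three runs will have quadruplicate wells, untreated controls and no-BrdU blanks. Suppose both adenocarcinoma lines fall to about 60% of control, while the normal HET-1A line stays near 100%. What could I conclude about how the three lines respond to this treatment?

BrdU signal reflects total DNA synthesis per well, so a fall can mean fewer cells, fewer in S phase, or both. Might HET-1A simply take up less of the nanoparticle preparation? It might, but all three lines receive the same dose, and the two responding lines would show that the preparation delivers active material. Poorer uptake would be one explanation for HET-1A's lower sensitivity, and it wouldn't alter how that line responds to this treatment.

Provided the three runs agree and controls sit well above blanks, you could conclude that 50 μM Theracurmin for 48 h reduces DNA synthesis by about 40% in OE19 and OE33 while leaving HET-1A essentially unaffected. Both cancer lines would be sensible choices for follow-up.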